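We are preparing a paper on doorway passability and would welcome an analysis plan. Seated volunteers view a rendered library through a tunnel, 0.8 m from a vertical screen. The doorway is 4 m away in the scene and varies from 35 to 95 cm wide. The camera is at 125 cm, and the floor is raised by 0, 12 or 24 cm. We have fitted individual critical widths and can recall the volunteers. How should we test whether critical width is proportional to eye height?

Bring the volunteers back and measure the eye height each one experiences in each scene. Dividing by 125, 113 and 101 cm assumes that they locate eye level at the vanishing point. In displayed rooms, subjective eye height can miss the geometric value by something like a quarter in either direction, so no standard correction is available. Perceived eye level can also follow the floor, offsetting perhaps a quarter to a half of its rise. Your geometric ratio could then increase even if people scale perfectly.

1. Restore the original seating, posture and tunnel position. Present all three scenes with the doorway fixed at 90 cm.
2. Ask each volunteer to move a thin horizontal line to their perceived eye level in the library.
3. Collect six to ten settings per scene, half starting at the top and half at the bottom, and average them. Randomize scene order, and add a blank screen to detect biases unrelated to the library.
4. Measure h, the on-screen distance from that condition's doorway base to the mean setting. Subjective eye height is H = hD/d. With D = 4 m and d = 0.8 m, this is 5h.
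5. Separately log each setting relative to the vanishing point, since eye level may rise even as H falls.
6. Divide each critical width A by the matching H, both in centimetres. Calculate the geometric ratio too.
7. Compare each ratio across floors within participants, with confidence intervals. Scaling predicts no change.
8. Divide the proportional change in A by the proportional change in each kind of eye height. A value of one means full scaling.

Publish both ratios. Support for subjective scaling is limited, and a nonsignificant difference does not establish constancy. If A/H still drifts, other size cues, such as the carpet texture, may be contributing.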